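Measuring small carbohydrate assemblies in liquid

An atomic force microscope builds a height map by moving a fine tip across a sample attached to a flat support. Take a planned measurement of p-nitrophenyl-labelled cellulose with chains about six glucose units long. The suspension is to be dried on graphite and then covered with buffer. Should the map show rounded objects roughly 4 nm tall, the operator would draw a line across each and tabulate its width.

The detail that matters is the graphite. With this cellulose, dried and rehydrated, it yields round features that the tip tracks poorly. Mica yields sheets that can be measured. Because a single sheet is also roughly 4 nm tall, an operator can obtain a convincing height on graphite and wrongly trust the width beside it.

Prepare the specimen on about 1 cm² of freshly cleaved mica. Distribute 60 µL of aqueous suspension, at about 4 mg/mL, across the surface and allow 16 hours of air-drying at room temperature. Wash with deionised water and clear the remaining drops gently with carbon dioxide. Make a rim of nail polish, wait for it to harden, and fill it with 220 µL of 50 mM sodium acetate, pH 5.0.

Select a probe with a stiffness near 0.25 N/m and a tip radius of 5 nm, and work in tapping mode. Locate isolated sheets among the overlapping aggregates and image them twice. An outline must persist before it is measured, and lower force is the first thing to try when it does not. Take several height profiles per sheet.

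State that the dimensions belong to mica-bound, dried and rehydrated sheets. They need not describe the whole suspension, for whose shapes cryo-electron microscopy is the appropriate tool. Graphite remains the right support when the question is how this material coats graphite itself.

A student may ask, "What makes the round things, and would the answer change what I should do?"

Their origin is unresolved. Each support could reshape the material or retain a different part of it, and nanobubbles and drying residue are also candidates. None of these explanations would make a poorly tracked edge fit for measurement. The choice rests on which support gives measurable outlines, so size the sheets on mica.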